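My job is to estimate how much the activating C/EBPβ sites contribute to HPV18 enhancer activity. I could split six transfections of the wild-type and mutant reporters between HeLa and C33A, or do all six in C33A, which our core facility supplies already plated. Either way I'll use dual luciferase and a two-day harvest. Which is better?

The second option buys precision by staking everything on one stock. Whatever that stock has picked up or lost over the years would enter every replicate, looking like my result. I'm reminded of mouse colonies bought for slow retinal degeneration, where a hidden second mutation makes the intended one seem devastating.

My error would probably run the opposite way. If the cells cannot use these sites, removing them costs nothing, and I would report a precise underestimate.

C33A can behave just like that, with a mutant/wild-type ratio near 1 where HeLa shows about a fourfold loss. Its low BRM and BRG1, which assist C/EBPβ, might be responsible. The literature isn't unanimous, so I need to test our cells. Adding excess C/EBPβ would be no shortcut, since C33A responds to it anyway.

I'll split the runs and include a known activating-site mutant. I'll calculate ratios within each line, then set further replication from the variability in cells where that control loses activity.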